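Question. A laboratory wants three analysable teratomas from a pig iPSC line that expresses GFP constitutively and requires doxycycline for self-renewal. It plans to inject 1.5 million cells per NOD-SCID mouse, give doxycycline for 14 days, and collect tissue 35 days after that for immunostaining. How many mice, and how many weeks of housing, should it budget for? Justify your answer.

Model answer. Confusing host tissue with graft is a common reason to lose replicates, but the GFP label allows donor cells to be identified.

The budget depends more on an untested assumption, that growth started under a stimulus will survive its removal. When the stimulus maintains a system as well as starting it, every replicate is liable to decline together. Adding replicates compensates for chance failures, but does little for a loss built into the schedule.

In this case induction would end when tumors are at most just appearing. Even established grafts of such cells can halve in diameter within a week of withdrawal, probably from persistent transgene dependence. Five weeks might leave nothing useful, so a larger cohort could simply lend confidence to a false negative.

The laboratory should therefore cost a different schedule, with a long growth phase and a short withdrawal. Mice receive 2 mg/mL doxycycline in their water until the tumor is almost 10 mm across, subject to humane limits, which takes around seven weeks. They then have plain water and daily measurements for seven days, by which time markers of all three germ layers can be found. Harvest is advanced if the diameter halves or declines to 5 mm.

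Only about half the mice may develop tumors, so six is the minimum and eight gives some margin, with an untreated group of six followed equally long. Since these estimates have a narrow basis, housing should cover eight weeks, with a reserve for slower grafts.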